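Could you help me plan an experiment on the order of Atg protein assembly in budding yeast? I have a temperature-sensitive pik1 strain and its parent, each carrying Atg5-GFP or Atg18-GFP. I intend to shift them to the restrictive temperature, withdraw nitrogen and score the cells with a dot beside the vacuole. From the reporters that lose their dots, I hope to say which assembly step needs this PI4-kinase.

Pair your scoring with membrane fractionation of identically treated cultures. In starved Arabidopsis roots given phenylarsine oxide, tagged early autophagy proteins look cytosolic while a pool still pellets with membranes, so check whether yeast does likewise.

Spin cleared lysates at high speed, and blot lysate, supernatant and pellet for each reporter alongside membrane and soluble markers. Assay Atg8 lipidation separately on a urea gel. If dots and pellet signal both fall while total protein holds, conclude that recruitment or retention is impaired. If they disagree, report all three measurements and leave that step unassigned.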